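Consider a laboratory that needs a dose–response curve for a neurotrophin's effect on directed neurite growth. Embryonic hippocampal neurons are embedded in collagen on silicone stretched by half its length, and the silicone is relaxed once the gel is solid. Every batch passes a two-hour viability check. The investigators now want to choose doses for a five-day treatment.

Such a curve may describe only a few survivors. Relaxing the silicone after collagen sets can kill most neurons within three days, including rounded cells that initially appear viable. The same strain applied earlier aligns the gel and preserves survival, so correct the timing before choosing doses. Release as fibrils first appear, about five minutes after loading at room temperature, then finish gelation for 30 minutes at 37 °C. Because the latest safe release is unknown, verify survival on day 3 against unstretched gels with live/dead and metabolic assays.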